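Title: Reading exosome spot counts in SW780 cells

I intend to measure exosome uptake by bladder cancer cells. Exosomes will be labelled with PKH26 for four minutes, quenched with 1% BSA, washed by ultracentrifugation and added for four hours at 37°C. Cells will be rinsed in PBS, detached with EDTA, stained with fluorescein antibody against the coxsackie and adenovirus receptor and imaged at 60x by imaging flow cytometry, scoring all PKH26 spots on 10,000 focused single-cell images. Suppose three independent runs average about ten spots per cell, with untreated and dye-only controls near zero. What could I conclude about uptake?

Spot counting works best for bright, separate particles such as beads. Exosomes are below optical resolution and collect in endosomes, so one spot may hold many, while isolated vesicles may go undetected. This limits the units of the result without undermining detection.

PKH26 was developed for cells, which are easily washed free of dye aggregates. Exosomes can pellet with those aggregates, but a near-zero dye-only control, processed identically, makes them an unlikely source of ten spots.

Surface binding also deserves consideration, because PBS and EDTA do not strip all attached vesicles. However, four hours at 37°C allows extensive endocytosis, and loaded endosomes are generally easier to detect than single surface vesicles. Nearly all the spots would have to be external to overturn the finding of uptake, which is unlikely. An interior mask drawn from the antibody outline can estimate the peripheral share in the existing images.

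The result would support reproducible uptake of labelled exosome material, reported as about ten cell-associated spots per cell at four hours, most of them probably internal. It would not mean ten exosomes per cell or demonstrate cargo delivery to the cytosol.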